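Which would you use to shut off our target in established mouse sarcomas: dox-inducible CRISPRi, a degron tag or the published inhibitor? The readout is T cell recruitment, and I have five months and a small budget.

I'd use dox-inducible CRISPRi, assuming a transplantable line. It's cheap, fits five months, and restricts knockdown to tumor cells, whereas the inhibitor could affect T cells directly, even reducing infiltration while slowing growth.

Allow eight weeks to build and validate pools with two guides and a nontargeting control. Start dox chow, typically 625 mg/kg, at 50 to 100 mm³, including the controls. After 7 to 10 days, confirm knockdown and measure T cells per mg. Test tumor take early, because dCas9 and rtTA can provoke rejection. Cas9-tolerant hosts help with the former.

The inhibitor is better if your tumors are autochthonous, or if it has convincing selectivity and mouse dosing data and you don't need tumor-specific effects. It's also your fallback if engineered cells are rejected. Leukocyte loss varies by compound and model, so check CD45+ and T cell counts in tumor, blood and spleen against vehicle around day five. I'd skip the degron, since knock-in validation and ligand would strain your schedule and budget.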